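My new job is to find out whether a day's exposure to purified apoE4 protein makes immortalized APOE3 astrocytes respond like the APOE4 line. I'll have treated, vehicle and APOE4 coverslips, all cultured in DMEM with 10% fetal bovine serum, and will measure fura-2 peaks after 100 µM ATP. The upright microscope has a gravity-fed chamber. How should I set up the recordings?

Whatever I run through that chamber becomes the cells' whole environment for the last minutes before measurement. A preparatory step can provoke a reaction of its own, and is most confusing when that reaction resembles the one under study. Cotton researchers meet this when the bacteria carrying their reporter gene induce wound responses, obscuring the stress regulation they came to measure.

If I default to saline, my bath could do what I'm hoping the protein does. Vehicle cells would read high, all three groups might match, and I could dismiss an active protein.

What's known for these lines is that 2-5 minutes without serum pushes APOE3 peaks up to APOE4 height, closing a roughly 2.5-fold gap. Lipoprotein loss is the likely trigger, and B27 is no substitute. So I'll wash, rest for 20-30 minutes after loading, and record in HEPES-buffered DMEM with 10% serum, using one lot, in the ATP reservoir too. Five minutes of withdrawal gets its own coverslips, as a deliberate treatment that should show how far the APOE3 peak can rise.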